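The biosensor Nb37 is meant to tell pharmacologists when a receptor engages the signalling protein Gs. It also responds to activation of Gq/11, though whether it binds those proteins is unknown. Blocking them with a drug reveals how much signal belongs to Gs.

Sleep researchers face something similar when a fly "brain" driver produces extra sleep followed by less. The decline probably comes from nerve cord cells that it also activates, so they silence the driver there. Both fields must subtract an uninvited contributor.

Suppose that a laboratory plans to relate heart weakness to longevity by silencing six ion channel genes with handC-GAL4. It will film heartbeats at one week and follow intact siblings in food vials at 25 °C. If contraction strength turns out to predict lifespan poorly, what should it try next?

Here too, one supposedly selective tool feeds a readout that several sources can influence. The driver corresponds to the sensor, and the extra contributor may be the wing hearts, little pumps that also express hand. Genes that damage wings could look disproportionately lethal, hiding a real cardiac relationship.

With the related 4xhand-GAL4, Stim or Orai knockdown damages wings, probably via those pumps, and magnifies the lifespan deficit about 2.5-fold. Other genes need checking. Here the subtraction is surgical, and removes only the wings' contribution: record damage, then clip both wings from knockdowns and controls on the day they emerge. See whether survival now tracks contraction better, and repeat with tinC-GAL4, which leaves wings unharmed.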